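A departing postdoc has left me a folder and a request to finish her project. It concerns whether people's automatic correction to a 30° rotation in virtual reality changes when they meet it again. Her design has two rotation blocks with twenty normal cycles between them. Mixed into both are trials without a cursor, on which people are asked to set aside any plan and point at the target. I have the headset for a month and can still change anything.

What will differ between the blocks besides automatic correction? Deliberate aiming will, because it returns almost at once on reexposure. Her probe difference is roughly the true implicit difference plus the extra aiming multiplied by whatever fraction people fail to set aside. It could come out positive while adaptation actually shrinks. Nobody has handed me a direct measure of that fraction, so avoiding the switching is safer than correcting for it.

My main measure will be a clamp, with the cursor always heading 15° off target. Participants will know that their hand has no effect on its direction and will reach straight, paying it no attention. Each block gets ninety cycles of four targets, then ten cycles without feedback, still aimed at the target. I will keep the gap before those identical, as a minute costs around a quarter of the effect.

Her washout must change too, since anything left over would pass for savings. Restoring the true cursor immediately would reveal the drift and invite strategies. I will flip the clamp until the median reach has stayed within 5° of the target for six cycles, give forty true-cursor cycles, and watch for rebound after minute-long breaks.

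That creates my other big concern. Washout feedback alone can shrink later aftereffects by several degrees. I need a group whose first clamp follows the same amount of true-cursor practice. A continuously clamped group would only address fatigue.

Before collecting anything, I will commit to two-sided tests on cycles 3–7 and the last ten, plus a cluster permutation test over the entire curve. I will also verify that reaction times hold constant, that aftereffects come close to late learning, and that people say they never re-aimed.

Clamps capture only recalibration, and other tasks may behave differently. To check hers, I will run it with aim reports before every reach in both blocks, scoring hand angle minus aim, with a washout at least as long as learning.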